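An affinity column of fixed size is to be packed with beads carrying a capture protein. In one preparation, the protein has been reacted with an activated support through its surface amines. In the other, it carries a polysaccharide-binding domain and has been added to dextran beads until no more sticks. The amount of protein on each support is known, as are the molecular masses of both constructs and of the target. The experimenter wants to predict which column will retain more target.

Choosing whichever attachment leaves more sites active is the customary answer, and it omits the number of ligands present.

Consider what happens as a column fills. A bed of V ml contains V × D nmol of ligand, where D is the molar density calculated from the entire assembled construct. Each ligand offers s usable sites, of which a fraction e bind target. For a target of M kDa, the mass retained at saturation is V × D × s × e × M ÷ 1,000 mg.

Dividing one column's capacity by the other's cancels V, s and M. The fusion wins only if its efficiency ratio exceeds the factor by which its density falls short.

For streptavidin, provisional efficiencies are 0.75 when oriented and 0.5 when amine-coupled, so the fusion needs more than two thirds of the coupled density. Anchors probably consume extra surface, and saturation can come at about one third. Amine coupling then holds about twice as much.

The evidence is narrow, and sparse coupling or other supports could reverse the order. Confirm it by overloading both columns and subtracting unbound target from input.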